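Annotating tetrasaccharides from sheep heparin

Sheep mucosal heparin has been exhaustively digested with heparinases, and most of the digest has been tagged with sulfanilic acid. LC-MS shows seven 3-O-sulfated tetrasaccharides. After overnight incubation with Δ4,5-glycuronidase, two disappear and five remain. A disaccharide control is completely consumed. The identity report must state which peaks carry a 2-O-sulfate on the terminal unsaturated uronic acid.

The surviving peaks are 3-O-sulfated tetrasaccharides, which often resist glycuronidase even with a free terminal 2-OH. Cleavage supports a free 2-OH in two peaks, but the other five remain unassigned, however well the control digested.

To resolve them, dilute 100 µL of tagged digest three- to fivefold in 5 mM sodium phosphate, pH 7.0. Add 20 milliunits of Δ4,5 2-O-sulfatase alone and leave for 24 hours at room temperature. Include an untreated aliquot and, ideally, a known 2-O-sulfated tetrasaccharide.

Compare LC-MS runs, monitoring 265 nm. A 2-O-sulfated peak shrinks while a product 79.96 Da lighter grows at a different retention time, often within an existing peak. An unchanged peak probably has a free 2-OH. The product need not be cleavable by glycuronidase.

Next, record spectra of the untagged compounds beside standards of both types. Terminal 2-O-sulfation moves the maximum near 232 nm about 2 nm lower. Report assignments where both tests agree, and mark the others tentative. Evidence for this behavior is limited to Flavobacterium enzymes, so confirm important new structures with standards or NMR.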